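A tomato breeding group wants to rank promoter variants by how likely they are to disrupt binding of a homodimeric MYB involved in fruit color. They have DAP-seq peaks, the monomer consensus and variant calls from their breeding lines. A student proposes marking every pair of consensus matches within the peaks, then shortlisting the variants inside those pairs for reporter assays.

**1. What could this quick shortlist get wrong?**

It could discard variants in the protein's commonest dimeric site. When the halves lie about 0–1 bp apart, one may favor bases quite unlike the monomer consensus. That site is never marked, so a damaging variant in its altered half looks like a harmless change in flanking DNA. Tolerating one mismatch is unlikely to recover it.

**2. How should the group build its catalog of sites?**

They should count consensus pairs by orientation and gap against a background that preserves monomer abundance, leaving short or overlapping negatives undecided. The essential step is then to learn complete dimer matrices without imposing the monomer on either half. They should run high-throughput SELEX with long random inserts and full-length protein, since truncation can alter spacing. Each matrix comes from an enriched seed and its single-mismatch neighbors, and an arrangement may need several.

Peaks alone usually undersample long motifs. An untested substitute is to align and orient single monomer matches and build matrices from subsets with enriched words at fixed flanking offsets, saving some peaks for validation.

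**3. What must be checked before variants are ranked?**

They should scan at p = 0.00001 and divide peak hits by shuffled-peak hits. Changing the informative bases of a matrix's altered half should cut matches severalfold. Otherwise, its normal half may be responsible for the enrichment.

Next, they should score bound and unbound windows by best match and compare precision–recall areas for the monomer with and without each dimer. A gain supports an altered motif, but no gain does not disqualify a conventional one. They should inspect peaks with high dimer and low monomer scores, test whether simulated sequences selected with a looser motif explain any borrowed matrix's enrichment, and confirm dimers by gel shift against a single-site probe. Drastic alteration has rarely been validated, so this protein needs its own evidence.

Variants can then be ranked by the score difference between alleles, using both enriched conventional matrices and validated altered ones.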